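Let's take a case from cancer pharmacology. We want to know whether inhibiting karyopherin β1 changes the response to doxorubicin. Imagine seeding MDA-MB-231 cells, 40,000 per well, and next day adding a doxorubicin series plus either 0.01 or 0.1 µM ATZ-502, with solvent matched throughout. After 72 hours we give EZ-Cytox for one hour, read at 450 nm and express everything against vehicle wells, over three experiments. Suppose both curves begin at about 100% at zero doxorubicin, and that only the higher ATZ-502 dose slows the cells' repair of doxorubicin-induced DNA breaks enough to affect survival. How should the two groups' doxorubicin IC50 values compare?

Doxorubicin kills largely through topoisomerase II-mediated DNA breaks. If those breaks are repaired more slowly, a given concentration leaves more unresolved damage, and less drug is needed to halve the viable population. By the stated assumption, this happens at 0.1 µM ATZ-502 but not at 0.01 µM.

One possible confusion is that ATZ-502 kills cells by itself, since karyopherin β1 is essential for much nuclear import. That would pull the whole curve down and could resemble sensitisation. However, everything is expressed against vehicle wells, so such toxicity would appear as a starting value below 100%. Both curves begin at about 100%, and a loss of a few percent would barely move the midpoint. Independent toxicity is therefore a poor explanation for any clear shift.

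A second consideration is density. If the plate has 96 wells, 40,000 cells will become confluent well before 72 hours, and the tetrazolium signal could level off. This might hide mild growth inhibition and raise the absolute IC50 values. It is unlikely to conceal substantial killing, particularly with a one-hour colour development, and both groups share the same density, so it should affect the size of the difference more than its direction. Confirming that vehicle absorbances lie within the linear range is sufficient.

The 0.1 µM group should have the lower doxorubicin IC50, with its curve shifted to the left from the same starting point and the clearest separation at intermediate doxorubicin concentrations. The 0.01 µM group should behave about as doxorubicin alone would. The fold change cannot be predicted from the information given, but a reproducible shift is reasonably read as sensitisation by the higher ATZ-502 dose.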